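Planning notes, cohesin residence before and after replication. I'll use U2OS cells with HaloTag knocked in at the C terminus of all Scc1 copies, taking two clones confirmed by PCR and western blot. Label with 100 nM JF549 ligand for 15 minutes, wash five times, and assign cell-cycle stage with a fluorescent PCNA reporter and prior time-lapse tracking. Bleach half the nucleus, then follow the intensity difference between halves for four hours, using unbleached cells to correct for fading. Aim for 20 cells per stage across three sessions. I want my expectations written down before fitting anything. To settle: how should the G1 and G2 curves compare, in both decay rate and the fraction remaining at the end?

The difference between halves decays as bound cohesin releases and mixes. WAPL drives release throughout interphase, but after replication, acetylation and sororin protect a cohesive subset.

Could the tag distort this? Scc1 is essential and every copy is tagged, so two growing clones argue against serious impairment. A modest kinetic shift would affect both stages and would not erase the contrast.

I expect G1 to decay with a residence time of roughly 15 to 30 minutes, reaching near zero by four hours. G2 should show a similar fast phase plus a component lasting many hours, making its overall decay slower and leaving roughly 20 to 40% of the bound signal.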